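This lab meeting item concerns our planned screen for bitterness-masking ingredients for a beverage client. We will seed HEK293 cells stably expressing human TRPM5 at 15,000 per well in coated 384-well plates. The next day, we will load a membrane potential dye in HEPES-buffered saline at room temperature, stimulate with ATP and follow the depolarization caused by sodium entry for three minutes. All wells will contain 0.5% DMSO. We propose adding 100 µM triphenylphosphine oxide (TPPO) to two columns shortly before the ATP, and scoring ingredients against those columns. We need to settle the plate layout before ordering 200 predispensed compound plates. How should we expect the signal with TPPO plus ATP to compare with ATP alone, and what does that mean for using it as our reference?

ATP activates endogenous P2Y receptors in HEK293 cells, releasing stored calcium that opens TRPM5 and lets sodium depolarize the cell. TPPO inhibits TRPM5, so it should reduce that response, provided its usual behavior carries over to these conditions.

Species and assay format are the first possible mismatches, but TPPO's half-maximal concentration of roughly 12 µM applies to human TRPM5 in this kind of membrane potential assay. Assuming a Hill slope of one, 100 µM gives 100/(100 + 12), or about 89% inhibition. That is a strong block, although dye fluorescence is not linear in channel activity and some ATP response may be independent of TRPM5.

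Delivery is unlikely to undermine it. TPPO acts quickly, should remain dissolved at 100 µM in 0.5% DMSO, and has no serum protein to bind in saline. The solvent is matched across wells. TRPM5 is temperature sensitive, but calcium still opens it at room temperature, and three minutes accommodates the transient response.

The remaining question is whether the reference points in the direction the client wants. TRPM5 carries the bitter signal downstream of the taste receptors, so an ingredient masking bitterness through this channel should lower the signal as TPPO does. Ingredients that disturb P2Y signaling or the dye could look similar, and TRPM5 also serves sweet and umami taste, but these are limits on interpreting hits and do not affect the choice of control.

TPPO plus ATP should therefore give a much smaller depolarization than ATP alone, probably with a small residual. Confidence is high in the direction and moderate in the exact depth. The two TPPO columns should stay as the positive inhibition reference, with ingredients scored on each plate between ATP plus vehicle wells, defined as 0%, and TPPO plus ATP, defined as 100% of reference inhibition. The plates can be ordered on that layout.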